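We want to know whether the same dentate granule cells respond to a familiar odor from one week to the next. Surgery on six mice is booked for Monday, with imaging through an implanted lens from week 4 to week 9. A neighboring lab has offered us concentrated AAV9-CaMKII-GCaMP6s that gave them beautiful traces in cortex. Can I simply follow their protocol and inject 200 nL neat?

The usual choice for sparsely firing cells is plenty of a sensitive, slow indicator, but in granule cells this can cause generalized seizures. They typically peak 6–8 weeks after injection, in the middle of your imaging. Use GCaMP6f, which rarely causes them, even though you will miss more small responses. First pilot dilutions for nine weeks with the lens implanted, and pick the lowest usable dose. The evidence is limited, so check pilot mice and GFP controls with 24–48 hours of EEG, EMG and video weekly.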